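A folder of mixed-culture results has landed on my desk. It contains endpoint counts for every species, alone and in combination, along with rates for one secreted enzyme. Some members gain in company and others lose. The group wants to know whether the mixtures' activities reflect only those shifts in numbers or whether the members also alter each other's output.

What would each species produce alone at the density it reached in company? That is the number I need, and one monoculture cannot supply it. If activity flattens with density, a fixed output per cell overcredits the winners and undercredits the losers, and I would call both mistakes interactions.

So I will request a solo density series for every member, strong growers included, covering all its observed counts with the same substrate and harvest time. I also need blended supernatants to show additive rates, because enzyme synergy or destruction would invalidate the sum.

For each member I will compare a proportional fit with V = un/(K + n), where n is density, u maximum activity and K the density at half maximum. The curves summed at mixture counts make P. At monoculture counts they make S, which I will check against the raw monoculture total. That total stays in my report because it may predict just as well.

I will show both P − S, from population shifts, and observed minus P, the apparent secretion change, with errors, since they can offset each other.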